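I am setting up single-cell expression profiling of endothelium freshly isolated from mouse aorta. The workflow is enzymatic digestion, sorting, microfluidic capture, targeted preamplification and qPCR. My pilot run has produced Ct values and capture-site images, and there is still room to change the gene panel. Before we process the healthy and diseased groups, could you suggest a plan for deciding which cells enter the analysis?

Plan to judge Myh11 by its strength against real smooth muscle. Preamplification can reveal a little of it in every aortic endothelial cell, so a rule requiring negativity may discard your whole sample.

1. Reserve capture sites for smooth muscle cells from the same tissue. This is the most valuable change you can make.
2. Include Cdh5, Gpr116, Eltd1, Myh11, Lgr6, Mrgprf, Ptprc, Gapdh and Hprt. Choose intron-spanning assays, since these lysates can retain genomic DNA.
3. Accept only sites showing one cell that expresses both Gapdh and Hprt.
4. Convert readings to 2^(LoD − Ct), where the detection limit, LoD, is typically 24. Enter zero for undetected reactions.
5. Before rejecting any cell by lineage, graph each foreign marker in candidates and references. Faint signal in almost every candidate calls for a threshold. A minority as strong as the reference probably consists of contaminants or doublets.
6. For Myh11, average the two populations' median Ct values and use that cutoff if it sits in a clear gap. No universal value exists. Retain Cdh5-positive cells with a higher Myh11 Ct or no signal, and mark overlapping cells as ambiguous.
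7. Verify that retained cells generally express Gpr116 and Eltd1, while Lgr6 and Mrgprf are weak or missing. High levels of both sets point to a doublet.
8. Reject cells on detection alone for Ptprc and other foreign markers without general background.
9. Tabulate losses per marker and condition, and investigate any rule that removes most candidates. Rerun with the cutoff one or two cycles either way, and doubt genes that rise with leftover Myh11.
10. Revisit thresholds in the diseased group. Atherosclerosis lowers endothelial Cdh5, Pecam1 and Gpr116, as well as muscle Myh11 and Lgr6.

Support for the aortic background is still narrow, so relax exclusion only if step 5 shows it. Whether it is transcription or carried-over RNA is unknown, and it cannot alone establish a doublet or mesenchymal transition.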